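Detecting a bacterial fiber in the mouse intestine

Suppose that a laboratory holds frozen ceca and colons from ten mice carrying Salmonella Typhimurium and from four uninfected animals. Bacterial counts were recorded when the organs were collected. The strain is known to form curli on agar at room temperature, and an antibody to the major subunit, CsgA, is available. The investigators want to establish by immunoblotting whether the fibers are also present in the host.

The outcome depends chiefly on breaking the fibers apart. One exposure to formic acid usually does this for cultured cells, but in tissue it may leave virtually all detectable curli in the well. An empty monomer position is then misleading.

Boil 50 mg of frozen, ground tissue in 500 µL of SDS sample buffer for 10 minutes, pellet it at 25,000 × g for 5 minutes, and wash twice with water. Under a fume hood, add 500 µL of 90% formic acid. Freeze the suspension at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment. Perform the acid, freezing and drying sequence three times altogether. Resuspend in 50 µL of sample buffer, clarify, and immediately load 20 µL unboiled.

Transfer the gel with its wells intact. CsgA monomer runs at about 15–17 kDa and dimer at twice that. Signal restricted to the well, if uninfected tissue lacks it, warrants more treatment before scoring. Three rounds are not proven complete, and lightly colonized animals may fall below detection, so judge negatives against both the wells and the counts.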